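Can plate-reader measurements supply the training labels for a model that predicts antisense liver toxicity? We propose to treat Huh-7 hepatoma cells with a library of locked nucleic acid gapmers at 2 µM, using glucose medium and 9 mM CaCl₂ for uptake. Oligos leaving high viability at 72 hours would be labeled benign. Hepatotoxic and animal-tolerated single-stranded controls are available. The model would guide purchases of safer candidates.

Labels derive from viability, V = (treated − blank)/(untreated − blank), measured within one medium. V depends on that medium: in calcium-dosed Huh-7, one hepatotoxic gapmer leaves markedly more survivors in glucose than in galactose. If library members share this behavior, the model learns false reassurance.

Useful labels therefore need a large gap, D = V(tolerated) − V(toxic). Measure D at 72 hours in matched glucose and glucose-free, 10 mM galactose media. Adjust conditions if untreated or tolerated cells suffer. If neither shows toxicity, check uptake and extend exposure. Generate labels in galactose if D is larger there, and otherwise in glucose.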